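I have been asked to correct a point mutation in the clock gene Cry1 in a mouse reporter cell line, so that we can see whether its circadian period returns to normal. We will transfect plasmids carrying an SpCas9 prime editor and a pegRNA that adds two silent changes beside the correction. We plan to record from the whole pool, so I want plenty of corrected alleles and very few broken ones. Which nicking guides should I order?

My usual search would return only guides with NGG PAMs. If none overlaps the edit, I am left with no second nick, or with a PE3 guide that also nicks unedited DNA and risks more indels. Broken Cry1 alleles could shift the period themselves.

So I should also search at NAG for PE3b guides, whose spacers match the edited sequence. SpCas9 recognizes NAG weakly, yet at one mouse cell line site at least, with plasmids and silent changes like mine, such a guide gives roughly 1.4 times the editing of no nicking guide. Indels there stay well under 1%. Whether Cry1 behaves that way is something I have to measure.

I will transfect triplicate wells with any NAG candidate, my best NGG guide or a non-targeting guide, holding the editor, pegRNA and total guide amount constant. Then I will sequence for correction and indels, with untreated cells showing the background.

The recordings will use whichever condition corrects most while keeping indels acceptable, even if that means leaving out the nicking guide.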